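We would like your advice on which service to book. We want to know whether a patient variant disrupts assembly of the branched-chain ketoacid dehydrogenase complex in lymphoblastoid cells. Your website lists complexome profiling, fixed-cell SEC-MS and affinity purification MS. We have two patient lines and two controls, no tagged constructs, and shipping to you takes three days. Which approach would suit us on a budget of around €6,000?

Book complexome profiling on enriched mitochondria. It needs no tags and can show whether E1 assembles and whether the E2 core is intact. The catch is that the complex is several megadaltons and sheds E3, and often some E1, during native extraction, so the separation needs a large-pore gel.

1. Confirm the quote, and pilot one control to check that BCKDHA, BCKDHB and DBT are well detected. If the budget allows, then profile two independent cultures per line, accepting fewer slices to pay for replication.
2. Blot all four lines for those subunits first. Assembly variants often destabilise the protein, and losing E1 alpha usually takes E1 beta with it.
3. Plan on roughly 20 to 50 million cells per sample, harvested at matched density. Wash in PBS, snap-freeze and ship on five days' worth of dry ice, keeping spare pellets. If you can, isolate crude mitochondria before freezing, as fresh cells give cleaner preparations.

Fixed-cell SEC-MS might reveal weakened docking of E1 or E3 onto E2, but matrix complexes can crosslink poorly and fall apart in SDS, so even your controls could look unassembled. Before paying for it, optimise fixation and confirm by blot that these subunits crosslink in a control line. Affinity purification would require a validated antibody against the native protein and says little about intermediates.

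Please send the gene and variant with your booking. A normal profile would leave a catalytic defect possible, so reserve a little money for an activity assay.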